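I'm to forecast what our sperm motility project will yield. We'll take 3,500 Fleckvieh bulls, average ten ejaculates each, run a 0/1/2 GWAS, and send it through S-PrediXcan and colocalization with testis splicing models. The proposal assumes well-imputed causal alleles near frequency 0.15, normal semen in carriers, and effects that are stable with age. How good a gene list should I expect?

If carriers are normal, we're estimating a per-copy trend where the first copy does nothing. Most copies of an uncommon allele sit in heterozygotes, so they dominate that trend and dilute it. The surviving share of chi-square is about 2q/(1+q), roughly a quarter at our frequency. I should expect a short list, perhaps an empty one, which we could misread as evidence against splicing.

The splicing weights use dosage, but that doesn't commit me to additive GWAS statistics, since weights and recessive tests can tag the same haplotype. I'll also fit 1/0/0 and 0/0/1, take the more significant for each variant, and flip the 1/0/0 signs. Wherever those peaks are stronger, their unfiltered statistics go into S-PrediXcan and colocalization. Picking a winner inflates significance, so I'll inspect the background and report only Bonferroni-significant hits with PP.H4 above 0.8.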